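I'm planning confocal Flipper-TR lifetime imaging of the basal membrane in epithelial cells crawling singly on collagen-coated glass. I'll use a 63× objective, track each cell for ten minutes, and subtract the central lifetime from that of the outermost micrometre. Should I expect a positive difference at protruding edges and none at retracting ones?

Your outer band samples a place where two surfaces lie too close to resolve, and an unresolved neighbour gets credited to whatever you meant to measure. NMR of the brain pigment neuromelanin suffers from this: loosely attached compounds dissolve with it, and their peaks pass for the pigment's own.

Your neighbour is free upper membrane, which on glass reads about 0.25 ns above adhered membrane. Probably for that reason, the outer 1–2 µm reads high even during retraction or actin arrest. Expect positive differences at both ends, with the front one exaggerated.

What distinguishes protrusion is a roughly linear fall over 10 µm or more. Omit the width over which the rear profile flattens, initially 2–3 µm, and fit out to 10–12 µm. Persistent migrators should give about 0.01–0.02 ns/µm in front and nearly zero behind.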